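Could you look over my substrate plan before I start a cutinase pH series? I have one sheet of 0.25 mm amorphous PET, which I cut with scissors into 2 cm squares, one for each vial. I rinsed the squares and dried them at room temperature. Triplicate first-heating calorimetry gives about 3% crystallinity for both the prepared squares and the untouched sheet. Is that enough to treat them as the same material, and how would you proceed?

Yes, that is enough, and you can start the series.

Matching crystallinity can mislead when amorphous PET has been milled or homogenized. That treatment can convert mobile amorphous material into a rigid, less digestible form, probably through frictional heat, with little change in crystal content. A powder therefore needs its heat-capacity step at the glass transition compared with that of the starting material.

Your squares were cut with scissors. Any deformation is limited to a narrow strip along the edges, and the broad faces, which supply nearly all the area the enzyme sees, are still the original film. Rinsing and drying at room temperature add no heating of consequence. There is no reason to extend the thermal analysis.

Assign the squares to pH values at random, so that any variation across the sheet is spread evenly. Weigh each one, keep buffer volume, enzyme dose and temperature constant, and run replicates with an enzyme-free blank at every pH. Report the film thickness, square size and crystallinity, and express product release per unit of film area.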